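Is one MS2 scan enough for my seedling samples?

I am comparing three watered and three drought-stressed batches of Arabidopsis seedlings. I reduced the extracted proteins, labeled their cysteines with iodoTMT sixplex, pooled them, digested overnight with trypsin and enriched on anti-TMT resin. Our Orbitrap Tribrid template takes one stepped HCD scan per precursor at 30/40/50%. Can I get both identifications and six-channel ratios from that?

Yes, keep the template. Those energies become a problem when iodoTMT-labeled proteins enter the instrument whole. Intact proteoforms need far more energy to shed reporters than to give sequence fragments, so perhaps only a quarter of cysteine-containing identifications show all six channels. Such samples call for separate scans, with CID at 25% and HCD at 80%.

You digested with trypsin, so your precursors are peptides, which readily give both kinds of ion under stepped HCD. A second scan would mostly cost you time. Take identities and ratios from the same spectra.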